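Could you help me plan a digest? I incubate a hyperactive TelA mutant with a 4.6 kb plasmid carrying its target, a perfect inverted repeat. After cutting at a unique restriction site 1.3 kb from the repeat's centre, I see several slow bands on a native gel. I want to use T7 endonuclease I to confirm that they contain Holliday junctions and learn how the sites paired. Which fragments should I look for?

Look mainly for 3.3 and 1.3 kb. The textbook model has the nuclease cut two opposing strands and leave arms joined in pairs. Junctions like yours mostly yield single arms, as if all four strands were cut, even with just 3 units for 10 minutes at 30 °C. Searching only for paired arms could make you reject a real junction.

1. Form junctions on negatively supercoiled plasmid, which favours recombination, and linearize afterwards.
2. Measure from the site's centre to each end. Here a = 3.3 kb and b = 1.3 kb. These arms are equimolar, so the shorter will stain more faintly.
3. Mark secondary bands at a + b = 4.6 kb, 2a = 6.6 kb and 2b = 2.6 kb. Sites can pair in either orientation, and the last two bands indicate that like arms were joined.
4. Purify and digest each slow species separately, since unreacted plasmid hides the 4.6 kb product. The slowest species probably contains several junctions and may give more two-arm products, though single arms should still predominate.
5. Run purified junction without nuclease, because ordinary telomere resolution also gives 3.3 and 1.3 kb. Digest unreacted linear plasmid too, to exclude cutting of the site itself. If both controls are clean, conversion into single arms is consistent with a junction.
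6. Single arms cannot reveal orientation, so try less nuclease and a time course to look for two-arm products.

Do not count on an asymmetric centre to help. Breaking symmetry at one position between the scissile phosphates changes little, and with three positions the same plasmid can give either pattern. Test your mutant with symmetric and asymmetric centres under identical conditions.

The evidence is qualitative and comes from one resolvase system in one lab. Symmetry is an unproven cause, and overdigestion remains possible. Proportions may differ with less active mutants, and other nucleases need not behave this way.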